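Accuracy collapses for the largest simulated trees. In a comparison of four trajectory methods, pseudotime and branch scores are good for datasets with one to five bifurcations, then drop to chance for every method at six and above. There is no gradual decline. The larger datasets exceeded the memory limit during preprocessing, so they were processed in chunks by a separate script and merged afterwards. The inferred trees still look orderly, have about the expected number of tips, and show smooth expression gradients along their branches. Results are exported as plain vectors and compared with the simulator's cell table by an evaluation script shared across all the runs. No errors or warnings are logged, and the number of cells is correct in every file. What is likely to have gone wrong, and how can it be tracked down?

Most likely, chunking or merging reordered the cells, and the evaluator compares vectors by position. That would give sensible trees but chance scores for every method.

1. Compare the merged cell IDs with the simulator's table, in order. Look for alphabetical sorting, such as cell10 before cell2, or chunk10 before chunk2.
2. Force a small, successful dataset through the chunked script, using over ten chunks. A collapse implicates that script rather than tree complexity.
3. Export IDs with every result, join on them, assert that they are unique and complete, and rescore. Existing vectors can be rescued using the merged matrix's cell order, without refitting.

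If the IDs already agree, check whether they were reattached incorrectly by comparing a few cells' raw counts with the originals. Failing that, rerun one large dataset unchunked on a high-memory node.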